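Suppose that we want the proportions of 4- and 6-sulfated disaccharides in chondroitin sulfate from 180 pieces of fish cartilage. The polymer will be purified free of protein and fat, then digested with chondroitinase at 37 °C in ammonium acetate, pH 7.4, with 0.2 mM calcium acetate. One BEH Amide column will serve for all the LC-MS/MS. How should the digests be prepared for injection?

Fouling by collagen is the obvious concern with cartilage, but purification will already have removed it. Consider instead what we add ourselves, since the reaction mixture is headed for a surface that must behave identically 180 times. Heating and ultrafiltration dispose of enzymes but leave small solutes, whose slight effects can add up with repeated exposure.

Here the solute of interest is calcium. BEH Amide columns reportedly lose separation quickly with such digests, probably because of that ion. The evidence comes from one laboratory, so for cartilage this remains a suspicion. Our two isomers have the same mass, however, and any overlap could exaggerate the minor one in later samples.

The work-up should therefore include EDTA to protect the column, even though heat stops the enzyme. When digestion is complete, add 5.3 µL of 50 mM EDTA per 100 µL, giving 2.5 mM. Heat at 95 °C for 10 minutes, centrifuge, and filter through 30 kDa regenerated cellulose, since polyethersulfone and polypropylene plates can shed PEG-like polymers. Mix with an equal volume of acetonitrile. Inject a pooled cartilage digest at intervals, and check that its isomer resolution holds to the end.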